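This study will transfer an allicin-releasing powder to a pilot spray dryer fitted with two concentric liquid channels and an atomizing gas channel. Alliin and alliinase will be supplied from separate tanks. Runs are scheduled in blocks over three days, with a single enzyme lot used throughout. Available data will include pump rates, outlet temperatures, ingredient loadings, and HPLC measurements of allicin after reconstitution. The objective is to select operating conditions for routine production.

The default configuration will be alliin in the inner channel and alliinase in the outer. Enclosing the enzyme for protection is expected to forfeit roughly a fifth of the yield or more, because reaction within the drying droplet matters more than enzyme damage. The probable cause is that alliin diffuses readily into the core, where enzyme would remain hydrated longest. Enzyme supplied outside tends to stay in the layer that solidifies first.

1. Both feeds will contain 3% maltodextrin. Alliin will be loaded at 2% of carrier mass, with one part enzyme to ten parts alliin by mass, adjusted for the lot's activity.

2. Settings will be adapted from the laboratory starting point of 2.5 mL/min per feed and a 120 °C inlet. Flows will remain equal, and the outlet will not exceed 50 °C.

3. Each day will include the default and reversed configurations in random order. Support for the default is limited to laboratory scale, and the mechanism has not been seen directly.

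4. Enzyme and substrate will also be dried individually and blended at matching loadings. This reference experiences drying without any opportunity for reaction.

5. Samples will be dissolved and assayed after one hour. Fractional yield will equal allicin mass divided by 0.46 times the nominal alliin mass in the sample.

6. The primary analysis will estimate the difference between configurations within days, with its uncertainty. Each configuration will also be expressed relative to the reference.

7. Low samples will receive fresh alliinase and be assayed again. Recovery will be classified as enzyme limitation. Absence of recovery will be classified as prior substrate loss and will prompt inspection of feed connections and moisture exposure.

8. All powders will be held sealed and dry, so that reaction in storage is not mistaken for a dryer effect.

Conditions will be accepted when the co-dried powder matches the reference within a margin fixed before the runs.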